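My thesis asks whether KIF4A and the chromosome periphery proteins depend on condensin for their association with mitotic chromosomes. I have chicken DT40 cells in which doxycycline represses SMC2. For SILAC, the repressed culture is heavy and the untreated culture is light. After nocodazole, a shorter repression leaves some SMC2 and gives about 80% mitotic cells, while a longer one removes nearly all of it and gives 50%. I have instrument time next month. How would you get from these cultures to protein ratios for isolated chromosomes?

Purify the two sets of chromosomes apart, mix them at equal DNA mass, and normalize to histone H4 last.

The standard practice of mixing cells at harvest is risky here because SMC2-depleted chromosomes seem to withstand lysis and gradients badly. Plan on getting about half the control yield. In a mixed harvest, that shortfall would make KIF4A look reduced even if each chromosome carried its normal amount. An H4 correction alone may leave you with uninterpretable ratios, perhaps because it also boosts background proteins that were never lost.

Use the shorter repression. Residual SMC2 is preferable to the nuclei that a half-interphase culture would bring. Grow about twice as many repressed cells as controls, make around three preparations from each condition using the same procedure, and pool within conditions to smooth out handling variation.

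Before either pool meets SDS sample buffer, assay it with PicoGreen at dilutions on the linear part of the standard curve. Let the smaller pool set the DNA mass, and divide that mass by each concentration to get the volumes. For example, 10 µg requires 100 µL at 100 µg/mL or 200 µL at 50 µg/mL. Combine these and treat them as a single sample thereafter.

With your labels, the mutant/control ratio R is heavy/light. Inspect the core histones first. If they cluster around one, report log2(R_protein/R_H4), and look for a selective drop in SMC4 and the other condensin subunits. If the histones are uneven, remeasure the DNA and allow for a true difference before relying on H4.

The fragility explanation has not been tested directly. You can assess it by looking for reduced DNA yield per mitotic cell alongside normal nucleosome spacing after micrococcal nuclease digestion. Separate isolations add their own noise, so reproduce subtle effects with independent pools. Also stain intact cells for KIF4A and any periphery hits, because your ratios describe only the chromosomes you recovered.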